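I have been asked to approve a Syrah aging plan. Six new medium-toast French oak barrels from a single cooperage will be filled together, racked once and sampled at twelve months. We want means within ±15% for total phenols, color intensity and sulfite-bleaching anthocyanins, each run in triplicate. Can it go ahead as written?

Six barrels for everything assumes that the outcomes are comparably steady, yet one of them is obtained by subtraction. If I take 80 from 100, a 5% rise in the larger figure moves my answer by 25%. Any small leftover behaves that way.

My larger figure is pigment color in acid, and my smaller one is scaled sulfite-resistant color, which catches up as the pigment polymerizes. So I could wait a year, get excellent color data, and still miss the anthocyanin target badly.

Arithmetic alone won't tell me how badly, and it is only a probable explanation of the scatter. The working figure for barrels like ours is a coefficient of variation (CV) near 37%, against 3% for phenols and color. Six barrels then give ±39%, and I would need about 26. Triplicates won't make different barrels agree.

I won't sign yet, or order twenty more. HPLC and pH-differential assays can give 3–10% in other wines, although the reason is unknown. I'll run one alongside sulfite bleaching on individual barrels of a similar year-old Syrah. If its CV is 10% or less, we adopt it and keep our six. Otherwise I'll resize the trial or state a wider anthocyanin interval.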